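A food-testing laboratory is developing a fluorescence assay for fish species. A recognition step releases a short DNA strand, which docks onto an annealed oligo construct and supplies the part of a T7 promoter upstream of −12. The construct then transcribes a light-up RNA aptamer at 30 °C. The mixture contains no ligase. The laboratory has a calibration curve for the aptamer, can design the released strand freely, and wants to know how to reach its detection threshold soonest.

After a lag, steady transcription at rate r gives an RNA concentration of r × (t − lag). A threshold C is therefore reached at t = lag + C/r.

The rate depends on how much construct is activated and how productive each copy is. Docking leaves a nick at −12, and the strand carrying it affects that productivity. Protecting the template strand seems sensible because the polymerase reads it. Yet a template nick performs close to an intact promoter, whereas a non-template nick roughly halves the rate. Substituting r/2 gives t = lag + 2C/r, doubling the wait after the lag even with perfect docking.

So make the non-template strand continuous across the docking arm, promoter and aptamer. Place the template strand's 3′ end at −12, and let the released strand pair with the arm and supply the missing template bases.

The factor of two rests on limited, indirect evidence. Check it by comparing early slopes for both layouts with at least equimolar activator, alongside intact and activator-free controls. Use the same aptamer and enzyme batch, and avoid saturated endpoints.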